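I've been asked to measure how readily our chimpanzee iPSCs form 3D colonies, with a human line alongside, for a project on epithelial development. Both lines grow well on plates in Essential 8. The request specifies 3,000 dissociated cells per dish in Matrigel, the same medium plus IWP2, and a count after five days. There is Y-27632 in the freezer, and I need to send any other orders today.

My instinct is that the Y-27632 will cover survival, but that instinct comes from flat culture. Human cells embedded this thinly still die with the inhibitor alone in Essential 8, a medium with no albumin. I could end up comparing how two lines tolerate a poor start. I'll order bovine serum albumin, since pairing it with the inhibitor should bring human cell survival close to CloneR levels, and some CloneR as a reference.

For 10 mL, I need 100 mg albumin dissolved in E8 and sterile-filtered, then 10 µL each of 10 mM Y-27632 and 2 mM IWP2. That gives 1%, 10 µM and 2 µM. I'll mix 100 µL of cells in this with 100 µL Matrigel, allow 30–60 minutes at 37°C, and top up with 3 mL. The albumin comes out the next day.

I can't assume that chimpanzee cells will respond, and even for human cells labs disagree. Each line therefore gets triplicates of inhibitor only, albumin only, the pair, and 10% CloneR. I'll compare colonies per hundred cells seeded before settling on a medium.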